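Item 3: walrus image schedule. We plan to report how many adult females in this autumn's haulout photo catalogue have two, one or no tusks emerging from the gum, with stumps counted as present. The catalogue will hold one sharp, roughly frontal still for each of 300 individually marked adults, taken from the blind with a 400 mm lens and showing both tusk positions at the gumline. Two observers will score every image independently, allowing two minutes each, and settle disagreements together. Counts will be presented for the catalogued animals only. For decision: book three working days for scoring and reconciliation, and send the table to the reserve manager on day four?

Three hundred images at two minutes each come to ten hours per observer. Working in parallel, the two can finish in two days at five hours a day, leaving the third for reconciliation and the table. Even if they disagreed on a fifth of the images and spent three minutes on each, that would add only three hours.

Tusks vary considerably in length, wear and breakage, which could slow scoring if observers had to judge whether each was whole. Here a stump and a full tusk count alike, and a tusk broken below the gum counts as absent just as one that never erupted does. Differences in pose could hide one side, but every still is to be sharp and show both positions at the gumline. A stump worn almost flush may prompt some discussion, and the independent scoring and third day already allow for that. A separate timing trial would add little with so much slack.

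The animals also differ in how often they haul out and how close they come to the blind, so those photographed may not represent the herd. That does not affect counts reported only for catalogued animals, and one image per marked individual prevents double counting. Calves with unerupted tusks cannot inflate the tuskless category because all the animals are adults. The item refers both to adult females and to 300 adults, which I read as a catalogue of known individuals whose sex is recorded with their marks. If it includes males, leaving them out reduces the denominator and the workload without altering the scoring rule or lengthening the job.

The images suit the question being asked, and the time allowed covers the work with room for difficult cases. Book the three working days and send the table to the reserve manager on day four.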